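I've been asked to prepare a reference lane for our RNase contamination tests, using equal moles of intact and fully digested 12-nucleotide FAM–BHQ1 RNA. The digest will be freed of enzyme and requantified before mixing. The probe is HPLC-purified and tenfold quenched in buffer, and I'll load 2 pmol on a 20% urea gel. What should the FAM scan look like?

Carried-over nuclease could eat the intact half, but it will be gone before the two meet.

My instinct is to predict bands at ten to one, yet that takes a baseline from one circumstance and expects it in another. Forecasts made that way lean toward the original circumstance, whatever the new one does. Someone used to ordinary mice burying plenty of marbles will expect far too much of a nursing mother with her pups, who buries almost none.

My baseline belongs to probe in buffer, while I'll be looking at probe that has been through a gel. If I expect too much quenching, I could reject a sound batch, or later correct a half-cleaved test sample down to roughly 15% and understate contamination.

What I couldn't deduce is that denaturing electrophoresis can remove most of BHQ1's quenching, probably by chemically altering it. So I should expect two strong bands, with the intact one perhaps 60% as bright as the product. That figure rests on one probe and protocol, so I'll measure ours. I'll locate the intact band with a no-enzyme lane, scan unstained, and check quenching separately in solution. The background-subtracted product-to-intact ratio in my equimolar lane gives f, and test samples get scored from their product and substrate bands as P/(P + f × S).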